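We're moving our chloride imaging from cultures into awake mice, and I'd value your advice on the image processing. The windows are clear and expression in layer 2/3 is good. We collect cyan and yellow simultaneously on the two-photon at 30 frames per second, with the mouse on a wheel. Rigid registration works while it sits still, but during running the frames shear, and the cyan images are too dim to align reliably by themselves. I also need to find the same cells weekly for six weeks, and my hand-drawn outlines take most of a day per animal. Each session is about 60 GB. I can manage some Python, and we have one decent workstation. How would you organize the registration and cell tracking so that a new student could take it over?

I'd build one scripted pipeline using Suite2p for nonrigid registration, Cellpose for outlines and a reference session for tracking.

1. Standardize acquisition. Save a vessel map, reference image and small z-stack per field, and match depth and head angle weekly. Keep wavelength and detector gains fixed, and record wheel speed.

2. Register on yellow and apply identical shifts to cyan. Start with Suite2p's 128-pixel blocks and 5-pixel maximum nonrigid shift, testing on a short running clip. Try 64-pixel blocks if shear remains and signal allows. NoRMCorre in CaImAn is a good fallback.

3. Reject bad frames. Flag large shifts and low correlation with the reference, since 2D registration cannot fix axial movement. Analyze rest and running separately.

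4. Run Cellpose on each session's mean yellow image. Activity-based detection will miss cells with steady chloride signals. Your existing outlines can serve as training data, leaving only brief manual corrections.

5. Align each mean image to week one, using an affine transform followed by gentle warping if needed. Match masks one-to-one by overlap and centroid distance, review ambiguous pairs and mark lost cells as missing. ROICaT is worth trying if matching is difficult in dense fields.

6. Extract both channels through the same masks in each session's own coordinates. Subtract background separately and average into roughly one-second bins before dividing, because dim cyan makes single-frame ratios unstable. Blood absorption and pH can also shift ratios during running, so validate those effects with a chloride-insensitive control and a pH measurement.

Process one session at a time on a 2 TB NVMe drive, with raw data backed up elsewhere. About 64 GB of RAM should be comfortable.

For the handover, keep the code in Git with pinned package versions, one settings file and one command per session. Have it produce a report showing motion, rejected frames and each cell across weeks, then ask the student to reproduce one animal you've outlined by hand.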